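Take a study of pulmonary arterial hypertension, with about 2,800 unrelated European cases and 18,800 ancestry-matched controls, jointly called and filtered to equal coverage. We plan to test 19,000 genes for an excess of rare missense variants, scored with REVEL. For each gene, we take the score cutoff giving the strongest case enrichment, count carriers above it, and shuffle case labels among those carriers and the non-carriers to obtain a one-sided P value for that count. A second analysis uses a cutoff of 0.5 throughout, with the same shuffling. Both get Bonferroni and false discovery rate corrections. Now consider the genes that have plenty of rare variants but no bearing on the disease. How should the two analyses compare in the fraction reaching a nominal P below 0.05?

For an irrelevant gene, case labels are unrelated to carrier status, so shuffling gives a valid P value at a cutoff fixed beforehand. In the first analysis, however, we use the real labels to choose the best cutoff, then hold those carriers fixed while shuffling. The observed data get many chances to look enriched, and each shuffle gets only one. Could the advantage be negligible? It would be if there were only one or two distinct carrier sets, but these genes have plenty of variants. Neighbouring cutoffs share carriers, which limits the inflation without removing it. Matching ancestry and coverage does not help, and neither Bonferroni nor false discovery rate correction across genes repairs invalid P values. We need to repeat the cutoff search within every shuffle and compare the observed best statistic with the shuffled best statistics.

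As planned, the fixed cutoff will put about 5% of these genes below 0.05, or somewhat fewer because counts are discrete. The optimised cutoff will put substantially more there, roughly two to five times as many.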